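Anyone imaging biofilms would assume that a dark mass of bacteria is one. I've been reading that when viruses burst cells in a culture, even mutants with no biofilm matrix form clumps, possibly pushed together by released polymers. The software counts these, and the mutant looks competent. So losing a structure needn't mean losing its silhouette.

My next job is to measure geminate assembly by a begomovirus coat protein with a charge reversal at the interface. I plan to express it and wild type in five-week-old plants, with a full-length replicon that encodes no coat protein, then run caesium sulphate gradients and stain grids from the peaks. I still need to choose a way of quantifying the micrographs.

Could my mutant keep the silhouette too? Its version of the clump would be a double, two complete round shells lying against each other. With full-length DNA, proteins that can't build the interface can still make plenty of these, and they band like wild type. Counting pairs could have me calling a ruinous substitution harmless.

The bacterial clumps can be filtered out by area, but my two kinds of pair are too alike in size. I'll use the junction instead, learning its appearance on wild type and then scoring blind. Rounded doubles, singles and uncertain particles will each get a column, and only pairs with a straight line right across their width will go down as geminate.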